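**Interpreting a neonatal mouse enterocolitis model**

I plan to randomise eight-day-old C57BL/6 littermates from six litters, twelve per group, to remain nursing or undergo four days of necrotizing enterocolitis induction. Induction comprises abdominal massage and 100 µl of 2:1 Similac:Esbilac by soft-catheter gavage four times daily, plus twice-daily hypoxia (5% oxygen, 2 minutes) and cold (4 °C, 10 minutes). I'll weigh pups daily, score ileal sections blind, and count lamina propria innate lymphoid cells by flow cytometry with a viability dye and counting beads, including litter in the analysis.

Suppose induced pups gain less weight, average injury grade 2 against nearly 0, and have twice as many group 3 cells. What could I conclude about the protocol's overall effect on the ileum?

The nursing controls are never gavaged, while induced pups have a catheter passed sixteen times, so I would ask whether the procedure itself contributes. It might, through handling stress or the delivery of formula boluses, although a soft catheter goes no further than the stomach and cannot directly scrape the ileum. That contribution would matter if you wanted to attribute the changes specifically to hypoxia, cold or formula composition. Your question concerns the whole protocol, and gavage is one of its components. Anything it does is part of the effect you are measuring, so nursing littermates are the right comparison.

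You could conclude that four days of induction causes ileal injury, averaging grade 2 against almost none, together with a doubling of lamina propria group 3 innate lymphoid cells and reduced weight gain. On the usual scales, grade 2 is the threshold for calling the injury NEC-like. Randomising within litters supports the causal reading, and blind scoring protects the histology. Because you count viable cells against beads, the doubling reflects more cells recovered, rather than a percentage inflated by the loss of other populations.

Report the distribution of grades, the fraction of pups reaching grade 2 or above, and the cell count ratio with its litter-adjusted confidence interval. Provided the differences hold across litters, the protocol produces NEC-like ileal injury accompanied by an increase in group 3 cells.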